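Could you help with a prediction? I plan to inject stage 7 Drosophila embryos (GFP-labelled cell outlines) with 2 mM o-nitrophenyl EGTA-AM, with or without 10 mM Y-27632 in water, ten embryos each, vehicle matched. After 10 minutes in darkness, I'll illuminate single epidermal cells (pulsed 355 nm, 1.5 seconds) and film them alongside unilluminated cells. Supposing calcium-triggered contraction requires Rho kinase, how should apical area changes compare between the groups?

I picture what one epidermal cell experiences. The injected solution is diluted as it spreads, and both compounds cross the cell's membrane. During the ten dark minutes, esterases trap the cage, which binds calcium, while Y-27632 occupies Rho kinase. Myosin phosphatase keeps working, so cortical myosin falls within minutes. By illumination, the cell is in early germband extension, still within an epithelium, and the flash raises its calcium within seconds.

I wonder whether the inhibitor could weaken that trigger and merely imitate a downstream block. It would have to prevent most cage loading or absorb much of the flash. But Y-27632 is a kinase inhibitor with no ester to compete for hydrolysis, no meaningful calcium affinity and little absorbance at 355 nm, especially across a few micrometres. Photolysis itself needs no kinase. I therefore expect a similar calcium pulse in both groups.

I also consider whether the cell is simply wounded by the light, or is already changing shape as the germband extends. Spontaneous area fluctuations will occur, but they won't be synchronised with the flash, and the unilluminated cells show their size. Injury depends on laser power, but at a dose suited to uncaging, with outlines remaining intact, I wouldn't expect it to dominate.

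If contraction requires Rho kinase, I predict that illuminated cells without inhibitor will constrict apically over roughly one to a few minutes, losing perhaps a few tens of percent of their area. Illuminated cells with Y-27632 should shrink little or not at all, resembling unilluminated cells in the same embryos. Unilluminated cells should show no comparable flash-linked constriction in either group. Because inhibited cells may start more relaxed and fluctuate less, I would normalise each cell to its pre-flash area and compare the illuminated-minus-unilluminated change between groups.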